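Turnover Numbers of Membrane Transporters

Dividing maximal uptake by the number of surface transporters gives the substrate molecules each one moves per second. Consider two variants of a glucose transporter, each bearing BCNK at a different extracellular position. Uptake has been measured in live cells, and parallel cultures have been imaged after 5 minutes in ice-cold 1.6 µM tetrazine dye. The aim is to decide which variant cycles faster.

Unlabeled transporters still carry glucose. If only about 20% take up dye, as is plausible even at an exposed position, turnover comes out fivefold too high. Unequal labeling can also reverse the ranking.

Solution rate constants cannot supply the correction, because cell-surface labeling has a brief fast phase of 1-2 minutes and then a long, sluggish one. Raising concentration, duration or temperature recovers little of the shortfall, and higher concentrations may damage the cells. The shortfall is not consistent across laboratories and must be checked for each variant.

Give both variants a cytoplasmic eGFP. By fluorescence correlation spectroscopy at the imaging settings, find the count rate per molecule, B, for dissolved eGFP and for dye pretreated for 30 minutes with 500-fold excess BCNK. Acquire photon counts from 15-40 cells within the detector's linear range, using a common membrane mask. Then apply these relations:

N = mean counts / (pixel dwell time × B)

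Labeled fraction = N(dye) / [N(eGFP) / 0.8]

The 0.8 allows for dark eGFP. Divide each variant's dye count by its own fraction before calculating turnover.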